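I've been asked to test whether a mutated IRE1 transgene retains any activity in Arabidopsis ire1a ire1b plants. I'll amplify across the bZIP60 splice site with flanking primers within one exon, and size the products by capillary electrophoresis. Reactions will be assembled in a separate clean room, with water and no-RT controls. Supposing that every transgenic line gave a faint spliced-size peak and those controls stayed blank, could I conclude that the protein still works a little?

Most people would fear carried-over PCR product, but the separate room and blank water controls would make that unlikely.

What bothers me more is that an enzyme must work through an awkwardly folded molecule before I see anything. Active reagents can do more than their assigned job, and their by-products get credited to the sample. In oxygenase assays, supplementary iron can replace an endoperoxide product with an isomer of equal mass, probably by breaking its oxygen–oxygen bond, and the enzyme is given the wrong function.

My reactive step is PCR, and my susceptible molecule is unspliced bZIP60. It can yield a small, reproducible spliced-size peak by itself, probably owing to its double hairpin. I could therefore call a dead protein partly active. The blanks wouldn't warn me, since they lack that template.

So the peak alone would prove nothing. I'll amplify replicates of genomic DNA at matched unspliced input, with identical primers, polymerase and cycling, load them on the same run, and subtract their signal. If dilutions show that the unspliced peak saturates, I'll report corrected copies per microgram from a spliced RNA standard curve instead of percentages. The untransformed mutant should correct to about zero, and DTT-treated wild type should be clearly positive. I'll claim residual activity only beyond three standard deviations above the mean background.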